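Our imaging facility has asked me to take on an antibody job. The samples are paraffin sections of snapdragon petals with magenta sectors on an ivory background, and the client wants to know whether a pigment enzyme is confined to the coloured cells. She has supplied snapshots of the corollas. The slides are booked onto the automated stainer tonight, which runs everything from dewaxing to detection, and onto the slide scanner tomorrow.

I should scan the slides in brightfield today, with the paraffin still on. Snapdragon magenta can persist into wax sections, and tonight's run is where I would expect to lose it. Corolla snapshots cannot tell me which cells of a shrunken slice were coloured. Since retention may depend on her processing, I will confirm that the scans show crisp sectors before loading the stainer. Tomorrow I will rescan, register each pair by veins and cell outlines, and read pigment and antibody signal in the very same cells.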